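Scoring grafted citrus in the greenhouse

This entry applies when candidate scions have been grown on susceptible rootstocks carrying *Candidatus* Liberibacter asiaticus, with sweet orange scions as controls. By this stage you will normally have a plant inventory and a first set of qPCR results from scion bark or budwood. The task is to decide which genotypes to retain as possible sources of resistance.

Calling every positive stem susceptible would throw away resistant plants. Even tip wood occasionally matches control Ct values without transmitting infection, probably because rootstock bacteria, living or dead, are carried into it.

1. Verify each rootstock's infection. Accept Ct up to 34, since infected bark often reads 28–33.
2. Sample midribs and flush separately from stems, ideally over two years, because reproducible leaf infection shows susceptibility.
3. Check transmission early, before rootstocks decline. Graft two 3–5 cm apical budwood pieces, each subsampled for qPCR, onto healthy sweet orange. Tip-prune after three months and assay recipient leaves at 12 and 24 months. Failed grafts are missing data.
4. Finish by cutting scions to 5 cm above the union, which draws bacteria into regrowth. Assay new leaves 30 days later.
5. Discard for reproducible leaf infection or control-level transmission. Retain genotypes whose leaves, regrowth, and recipients stay negative (Ct above 36) while identically treated controls turn positive.
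6. Record any stem DNA and keep monitoring. This procedure rests on few genotypes and establishes neither immunity nor field resistance.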